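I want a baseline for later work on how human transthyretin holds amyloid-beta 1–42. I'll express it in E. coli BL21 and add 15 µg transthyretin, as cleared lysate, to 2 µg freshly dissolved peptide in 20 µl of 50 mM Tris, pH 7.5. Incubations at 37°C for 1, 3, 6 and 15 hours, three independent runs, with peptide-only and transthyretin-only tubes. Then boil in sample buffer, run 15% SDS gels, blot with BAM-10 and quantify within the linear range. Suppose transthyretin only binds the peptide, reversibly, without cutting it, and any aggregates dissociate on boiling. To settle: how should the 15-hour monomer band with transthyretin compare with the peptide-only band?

Reversible binding alone would leave the monomer band unchanged, because boiling in SDS releases the peptide. But your transthyretin arrives with the soluble contents of E. coli. BL21 lacks Lon and OmpT, yet retains pitrilysin, a relative of insulin-degrading enzyme, along with other endopeptidases and aminopeptidases. Freshly dissolved amyloid-beta is an exposed substrate, and trimming its N-terminus can also destroy the BAM-10 epitope.

Could there be enough activity to matter? You have only about 0.44 nmol of peptide, so cleavage of roughly 0.25 pmol per minute would remove half in 15 hours. That is very little to ask of micrograms of lysate protein at 37°C and pH 7.5. Binding and aggregation may shelter some peptide, but reversible binding keeps returning it to solution. Neither control would identify the cause, since one lacks lysate and the other lacks substrate.

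I therefore expect the 15-hour band with transthyretin lysate to be clearly weaker than the peptide-only band, possibly nearly gone, with progressive loss over the time course, even though transthyretin cuts nothing. For your baseline, purify it through a final size-exclusion step, and run matched empty-vector lysate and a mock purification alongside. Inhibitors including EDTA should reduce the loss in lysate. With protease-free transthyretin, the bands should match.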